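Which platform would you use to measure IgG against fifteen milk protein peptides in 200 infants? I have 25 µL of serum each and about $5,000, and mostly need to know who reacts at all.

I'd use a Luminex bead assay if you can borrow a reader. All fifteen peptides fit in one well using a few microliters of serum, and each has its own bead set, so an infant reacting to just one still shows up. Duplicates and controls take about five plates.

Put biotinylated peptides with a spacer on avidin-coupled beads, pilot serum around 1:100, and detect with PE anti-human IgG. Include a no-peptide bead, an irrelevant peptide and a positive pool, and set cutoffs per peptide. Get quotes first, since peptides, beads and core fees could use the whole $5,000.

If that's too costly, run single-peptide ELISAs in 384-well streptavidin plates. At 25 µL per well and 1:100, duplicates use under 10 µL of serum. Pooling all fifteen risks missing weak or narrow responses, since each peptide is spread thinner. Pools of two or three save work but can also lose positives. This varies between assays, so pilot each pool, with its own cutoff, against singles on the same weakly positive sera.

Keep milk, casein and BSA out of your buffers, since they can absorb the antibodies or add background, and use a protein-free blocker. Also, IgG in the first six months or so may be maternal, and milk IgG generally reflects exposure rather than allergy.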